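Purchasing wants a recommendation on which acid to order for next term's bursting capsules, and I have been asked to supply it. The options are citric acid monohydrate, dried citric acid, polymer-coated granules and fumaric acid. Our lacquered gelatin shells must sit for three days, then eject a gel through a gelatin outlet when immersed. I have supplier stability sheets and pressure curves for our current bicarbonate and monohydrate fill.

Ranking these by shelf stability would favor powders that react slowly. That matters because the outlet appears to deteriorate once wet, so the longer pressurization takes, the less pressure it holds. Simply drying citric acid removes water that helps the reaction and can cost well over half the burst pressure. Coated granules and fumaric acid are likely to be too slow as well.

My provisional order is therefore monohydrate, with nitrogen and foil pouches. We'll blend one part acid with 1.2 parts bicarbonate by mass, keeping the air at 15–19% relative humidity from mixing until the pouches are heat-sealed. I won't request desiccant or refrigerator space, since both make shells brittle.

If we cannot tolerate slower firing after storage, dried acid becomes an option, but I must then budget for permeable polyurethane beside the powder and enteric polymer over body and outlet. Those capsules need 30 minutes in simulated gastric fluid before intestinal transfer.

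The evidence is narrow. Before ordering in bulk, I'll check at least five new and five three-day-old capsules against the pressure our gel requires.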